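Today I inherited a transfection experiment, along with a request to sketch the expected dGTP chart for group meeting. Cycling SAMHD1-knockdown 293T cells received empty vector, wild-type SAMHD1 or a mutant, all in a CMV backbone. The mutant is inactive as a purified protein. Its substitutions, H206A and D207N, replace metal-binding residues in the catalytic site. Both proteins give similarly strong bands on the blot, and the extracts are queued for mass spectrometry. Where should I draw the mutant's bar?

Could the purified result mislead me? It can with regulatory mutants such as D137A, which keep their catalytic machinery and may partly deplete dNTPs when overexpressed. Reports on that vary among labs, so such a construct would need a pilot.

This mutant, however, has lost residues needed for the chemistry itself. Extra protein or GTP cannot replace them, and the ordinary prediction stands. I will draw its bar level with empty vector, put wild type lower, and use it as the hydrolase-dead control. When the measurements arrive, I will check that match as usual.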